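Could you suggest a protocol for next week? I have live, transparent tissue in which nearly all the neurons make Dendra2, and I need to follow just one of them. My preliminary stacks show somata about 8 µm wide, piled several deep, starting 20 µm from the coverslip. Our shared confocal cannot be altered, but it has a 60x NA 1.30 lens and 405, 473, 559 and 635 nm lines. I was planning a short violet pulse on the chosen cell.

Skip the violet pulse, which converts protein along its whole cone even at low power. Your confocal can do primed conversion as it stands: blue light briefly primes Dendra2, and red completes the change, mainly at their shared focus. With that NA 1.30 lens, run 473 nm at 2–4 µW simultaneously with 635 nm about 500 times stronger, measured at the sample. Sweep a 4–5 µm circle within the soma at roughly 2 µs per pixel for up to a minute. Gel-based estimates suggest 4–8 µm axial confinement within 50 µm of the glass, so check the neighbors with a z-stack.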